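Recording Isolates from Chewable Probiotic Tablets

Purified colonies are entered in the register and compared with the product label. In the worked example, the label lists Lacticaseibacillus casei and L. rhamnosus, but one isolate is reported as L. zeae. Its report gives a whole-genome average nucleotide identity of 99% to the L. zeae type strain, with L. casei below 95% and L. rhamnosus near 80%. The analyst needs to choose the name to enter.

An L. zeae call warrants testing for L. rhamnosus first when it comes from a directly spotted probiotic isolate scoring 1.7 to 2.0 on the stock Biotyper 3.1.66 MALDI-TOF library. There, L. rhamnosus can miss its own entries despite having many reference spectra. This identification comes from a genome comparison, so spectral matching played no part and the usual reading applies.

1. Review the routine completeness, contamination and alignment coverage figures, because every genome identification depends on a sound assembly from a pure culture.
2. Apply the usual species boundary of about 95–96% identity. The isolate clearly exceeds it for L. zeae and falls short for both labeled species.
3. Enter the isolate as L. zeae. No L. rhamnosus PCR is needed, since the genome already excludes that species.
4. Record the reference genomes and software version so that the assignment can be traced if the taxonomy changes.
5. Note that the name differs from the label. Assess the declared species separately, because one isolate cannot show that they are absent.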